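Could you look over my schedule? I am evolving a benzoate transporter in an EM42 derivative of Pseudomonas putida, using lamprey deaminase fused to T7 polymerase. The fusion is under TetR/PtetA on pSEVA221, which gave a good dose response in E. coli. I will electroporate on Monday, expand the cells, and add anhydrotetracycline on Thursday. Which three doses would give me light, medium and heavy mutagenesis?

Plan for mutagenesis starting on Monday. In this background, that cassette can run almost fully on despite its low copy number, so expect about 1-fold induction and three similar libraries. Evidence is limited and labs differ, with some identically named cassettes remaining inducible, so check yours first.

Put GFP in your exact cassette and backbone. Run cytometry in both hosts at zero, one and two hours, with zero or full inducer, alongside empty-vector cells. Calculate (induced − empty)/(uninduced − empty) from medians. Titrate only if the peaks separate. Otherwise, timing requires changing or retuning the regulator.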